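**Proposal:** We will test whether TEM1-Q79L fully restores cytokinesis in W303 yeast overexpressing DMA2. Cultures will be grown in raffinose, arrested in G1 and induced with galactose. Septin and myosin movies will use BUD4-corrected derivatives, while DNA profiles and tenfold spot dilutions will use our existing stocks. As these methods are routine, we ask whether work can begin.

**Review:** The argument treats related stocks as interchangeable because they share the mutations of interest. Any other difference between them then gets absorbed into the effect of those mutations. Virologists meet this when a mutant and its control are correct at the target gene but carry different changes elsewhere, which can inflate or mask a phenotype.

Your additional difference is Bud4, which stabilizes split septin rings and is truncated in the existing stocks. You would see constriction in corrected cells and division in uncorrected ones, and wrongly infer that the filmed cells finish dividing.

Please revise before starting. For reasons still unknown, TEM1-Q79L restores septin clearance and proliferation with either allele, but division by cytometry only with the truncation. Using corrected strains throughout would therefore understate suppression. Build control, defect, suppressor and combined strains with each allele, and profile and spot all eight. Add movies of the truncated defect and combined strains, then state separately whether clearance, constriction, division and growth recover in each background.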